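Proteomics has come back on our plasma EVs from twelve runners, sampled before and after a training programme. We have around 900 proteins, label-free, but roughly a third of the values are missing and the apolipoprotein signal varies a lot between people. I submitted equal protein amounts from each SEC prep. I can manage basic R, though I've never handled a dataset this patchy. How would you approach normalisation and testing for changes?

I'd use log2 intensities, median normalisation and a paired limma analysis without imputation. Equal protein loading means lipoprotein-rich preps contained less EV material, so check that alongside the training effect.

1. Remove decoys and obvious contaminants, retaining apolipoproteins, and convert zeros to NA. Keep proteins measured at both visits in at least eight runners.

2. Centre each sample on the median of proteins detected in nearly all samples, excluding apolipoproteins. Inspect boxplots and PCA for outliers and batch effects.

3. Plot each sample's missingness and EV markers (CD9, CD81, syntenin) against APOB and APOA1. More gaps and weaker markers at high apolipoprotein levels suggest dilution.

4. With runner and time as factors, use model.matrix(~ runner + time), then lmFit and eBayes(trend = TRUE, robust = TRUE). Limma tolerates NAs, and pairing absorbs stable differences between people. Report fold changes at 5% FDR.

5. Repeat with average log2 apolipoprotein intensity as a covariate. Training can alter lipoproteins, so hits surviving both analyses are your strongest EV candidates.

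6. List proteins seen mainly at one visit separately, or use proDA, which models dropout. Filling this many gaps with low values can manufacture significance.

If few hits survive, try pathway testing with camera. Check PF4 and haemoglobin too, because differences in blood handling can mimic a training response.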